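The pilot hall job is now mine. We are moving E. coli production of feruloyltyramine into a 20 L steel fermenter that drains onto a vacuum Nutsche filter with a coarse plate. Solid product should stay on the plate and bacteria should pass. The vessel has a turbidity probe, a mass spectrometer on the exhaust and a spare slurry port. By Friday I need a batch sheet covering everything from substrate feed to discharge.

That port invites a seed charge, as on any crystallizer, but I will leave it capped. Feruloyltyramine that nucleates spontaneously in live culture filters well, whereas seeded broth is prone to blinding the filter. A flatter concentration curve would buy no extra titer, and respiration would still dip. A bigger vessel gives me no reason to expect otherwise.

The sheet will specify salts medium, pH 7, 24 °C, an OD600 of 50–75, and ferulic acid at 5 mM/h with 10% excess tyramine. Operators should let the overshoot run its course and expect exhaust CO2 to fall by about half for up to five hours. If it stays low and substrate builds up, they should slow an early feed or end a mature batch.

I will book the Nutsche, with a 16–40 µm plate, for harvest day, because a long cold weekend would impair filtration.

Support for all this is limited and comes from bench scale. I will therefore time the filtration of a fresh liter and measure its recovery before draining the rest.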